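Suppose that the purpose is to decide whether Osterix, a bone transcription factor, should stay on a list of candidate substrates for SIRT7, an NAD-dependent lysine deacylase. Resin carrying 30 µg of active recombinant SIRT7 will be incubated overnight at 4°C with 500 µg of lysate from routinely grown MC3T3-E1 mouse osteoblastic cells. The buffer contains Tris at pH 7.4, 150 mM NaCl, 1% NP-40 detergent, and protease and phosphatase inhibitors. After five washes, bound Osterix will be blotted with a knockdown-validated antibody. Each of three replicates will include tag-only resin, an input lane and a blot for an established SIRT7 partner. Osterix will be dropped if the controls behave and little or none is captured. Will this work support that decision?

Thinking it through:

A pull-down detects complexes that survive washing, whereas a substrate needs to stay on its enzyme only long enough to react. For Osterix to be dropped, failure to bind would have to be good evidence of failure to be deacylated.

The amount of bait is unlikely to be limiting. Thirty micrograms of SIRT7 is several hundred picomoles, a large excess over a transcription factor in 500 µg of lysate. Mild detergent may extract nuclear proteins incompletely, but the input lane will show whether Osterix is available. The absence of added NAD is also tolerable, because sirtuins generally bind the acylated substrate first, and withholding the cofactor prevents turnover and product release.

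Retention is a much greater concern. Enzyme-substrate affinities are often in the micromolar range. With a dissociation constant of 10 µM and an association rate of 100,000 per molar per second, a complex would last about a second. Five washes would remove it however long the incubation had been. In addition, routinely grown cells may carry the relevant acyl group on only a small share of their Osterix, and the buffer contains nothing to stop zinc-dependent deacetylases acting overnight. The input blot would show total Osterix without revealing whether any modified form remained. An established partner may bind stably through a separate surface, so its recovery would exclude neither problem. Osterix might still be captured through such a docking contact, but a true substrate could quite plausibly give an empty lane with every control behaving.

The work therefore cannot support dropping Osterix, and that conclusion is firm. The decision should rest on a direct deacylation assay, using immunopurified Osterix first confirmed to be acylated. Loss of acylation should be compared between active and catalytically inactive SIRT7, with and without NAD, under conditions in which a known substrate is deacylated. Until that result is available, Osterix should stay on the list.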